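A marker gets its reputation from the cells somebody checked, and may label others that nobody did. Fly geneticists use a tool called moody-GAL4 to alter genes in support cells on the brain's surface. In young larvae it also acts in many deeper support cells, so the surface cells can receive credit for their neighbors' work.

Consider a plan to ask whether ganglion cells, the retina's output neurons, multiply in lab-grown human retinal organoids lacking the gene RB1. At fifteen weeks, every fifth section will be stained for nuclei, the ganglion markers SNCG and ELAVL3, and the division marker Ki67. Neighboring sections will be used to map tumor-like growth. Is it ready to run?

The plan trusts labels from normal development in abnormal tissue, where any new bearer will lend its behavior to the named cell. The overlooked neighbors here are dividing precursors of cone photoreceptors, which stain for SNCG and can transcribe ELAVL3. The images could announce multiplying ganglion cells even as single-cell sequencing shows their share dropping.

One change is needed first. Two ganglion markers can be wrong together, and a map from another slice cannot identify an individual cell, so replace ELAVL3 with a cone marker on every counting section. RXRγ reveals the precursors but also marks some normal ganglion cells. If controls show that problem, try CRX or OTX2 and confirm tumor labeling. Then assess division in SNCG-positive cells lacking the cone marker, and list the double-labeled cells separately.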